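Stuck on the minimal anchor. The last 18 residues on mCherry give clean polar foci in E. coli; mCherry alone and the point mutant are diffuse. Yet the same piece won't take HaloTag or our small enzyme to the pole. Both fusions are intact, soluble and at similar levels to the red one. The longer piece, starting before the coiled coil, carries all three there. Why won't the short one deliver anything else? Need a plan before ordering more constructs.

Your 18 residues probably bind weakly and need multimerizing. The coiled coil would provide that naturally, and mCherry's apparent slight self-association could substitute, whereas HaloTag is monomeric. Your diffuse controls show that the sequence is necessary, but not that one copy suffices.

1. Order the short piece on HaloTag with a GCN4 leucine zipper, plus its point mutant, keeping the anchor C-terminal. Rescue of only the wild type supports avidity.
2. Add the short piece on monomeric superfolder GFP (V206K), which I'd expect to be diffuse, and two dimerizing versions, one with K206A and one with N149Y. Match linkers and protein levels. If only those two localize and the free tags are diffuse, call the anchor sufficient when dimerized.
3. Include HaloTag with a flexible 15-residue linker to test whether the anchor is simply obstructed.

If nothing rescues, try a tetrameric zipper, then trim the longer piece from its N terminus, since the coiled coil may make contacts itself. Meanwhile, use the longer piece to deliver your enzyme.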